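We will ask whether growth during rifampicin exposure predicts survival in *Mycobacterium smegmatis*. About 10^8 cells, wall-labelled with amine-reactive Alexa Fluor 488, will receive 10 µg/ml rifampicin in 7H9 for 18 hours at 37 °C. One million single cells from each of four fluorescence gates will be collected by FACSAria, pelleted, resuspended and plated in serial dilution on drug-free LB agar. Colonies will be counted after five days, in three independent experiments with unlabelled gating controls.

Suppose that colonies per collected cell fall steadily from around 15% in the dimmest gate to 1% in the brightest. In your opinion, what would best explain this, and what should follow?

Your label is covalently attached to the existing wall, and mycobacteria add new, unlabelled wall at their poles. Cells that grow and divide during exposure therefore share out their dye and become dimmer, while arrested or dead cells stay bright. Rifampicin at this dose can plausibly leave a subpopulation growing, given the intrinsic tolerance of M. smegmatis.

I would consider whether dim events could arise another way. Wall shedding or lysis could produce them, but debris and damaged cells would lower colony yield in the dim gate, opposing your trend. Clumps could inflate yield, but they would tend to fall in the bright gate, again opposing it. Uneven initial labelling could contribute, although heavy labelling would have to be strongly toxic to create this gradient by itself.

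The sorter could also kill cells, and some will be lost during pelleting. However, all gates undergo the same handling, so a common loss lowers the absolute percentages without changing their ratio. To explain your result, handling would need to remove bright cells about fifteen times more effectively, with graded effects in between. That is unlikely for small, tough-walled bacteria. Sorting, pelleting and dilution also remove nearly all free rifampicin before plating.

The best explanation is that cells which grew and divided during exposure were more likely to survive, with about fifteenfold higher recovery in the dimmest gate than the brightest. This supports growth as a predictor of survival, without showing that it causes survival. Next, regrow colonies from the dim gate and repeat the MIC and killing assays. An unchanged MIC and a return to the original killing pattern would indicate reversible tolerance, which I expect because pre-existing resistant mutants should be far too rare to supply 15% of that gate. A labelled, drug-free sort would establish baseline recovery, and time-lapse imaging with washout would directly link growth to subsequent survival.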